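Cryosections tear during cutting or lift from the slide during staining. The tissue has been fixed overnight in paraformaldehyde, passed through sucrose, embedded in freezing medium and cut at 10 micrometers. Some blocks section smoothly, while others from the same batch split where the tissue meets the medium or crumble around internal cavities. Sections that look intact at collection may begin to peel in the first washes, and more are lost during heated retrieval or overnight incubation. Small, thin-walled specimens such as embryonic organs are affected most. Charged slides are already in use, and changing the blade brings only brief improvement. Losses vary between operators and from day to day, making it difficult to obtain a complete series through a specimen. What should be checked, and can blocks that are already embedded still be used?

The likeliest cause of tearing is poor contact between tissue and medium, while the lifting probably reflects insufficient drying. Most existing blocks should still be usable. Splitting at the boundary suggests a film of leftover sucrose, and crumbling around cavities suggests that they never filled with medium. Look at an unstained section: a gap around the specimen or empty lumens points to embedding, whereas holes throughout the tissue indicate ice damage.

For new specimens, leave them in 30% sucrose until they sink, then in equal parts 30% sucrose and medium for one to two hours, followed by pure medium for 30 minutes. Wick off excess liquid between steps, transfer to fresh medium and ease out bubbles. Freeze in isopentane chilled on dry ice and store sealed at -80°C.

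Let blocks equilibrate in the cryostat for 30 minutes and start at about -20°C. Go a few degrees warmer if sections shatter, or colder if they compress. Check the anti-roll plate and clamps, then cut slowly and evenly.

Dry sections for one to two hours at room temperature, or 30 to 60 minutes at 37°C, and let frozen slide boxes warm before opening. Five to ten minutes in 4% paraformaldehyde on the slide can help if the antigen tolerates it. Wash gently, and skip retrieval where possible or try 70 to 80°C for 30 minutes. To check adhesion quickly, run spare sections through a mock stain, comparing current and longer drying on old and fresh slides. If they still lift, use chrome alum gelatin coating. Give everyone the same drying time and temperature, since habits and humidity probably explain much of the variation.

For existing blocks, first try cutting at 14 to 20 micrometers. If one still splits, thaw it in cold 30% sucrose, remove the old medium, infiltrate as above and refreeze, testing an expendable specimen first. This will not reverse ice damage. For an irreplaceable series, tape transfer is the safest fallback.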